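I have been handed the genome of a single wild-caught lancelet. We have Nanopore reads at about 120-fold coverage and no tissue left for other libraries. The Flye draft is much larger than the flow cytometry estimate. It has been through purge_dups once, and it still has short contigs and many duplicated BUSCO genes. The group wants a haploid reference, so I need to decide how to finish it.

Most people would purge again and join the contigs. But divergent haplotypes forked the assembly graph, and deleting contigs cannot mend those breaks. I will instead align the reads to the whole draft, flagged haplotigs included, discard those assigned to haplotigs, and reassemble the rest from scratch. Half my depth should suffice. I will repeat, resetting the purging cutoffs each time, until no haplotigs are flagged. Then I will pick the round that best balances contiguity and BUSCO duplication without losing completeness, which may not be the last. Evidence is limited, so I will compare it with today's purged draft.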